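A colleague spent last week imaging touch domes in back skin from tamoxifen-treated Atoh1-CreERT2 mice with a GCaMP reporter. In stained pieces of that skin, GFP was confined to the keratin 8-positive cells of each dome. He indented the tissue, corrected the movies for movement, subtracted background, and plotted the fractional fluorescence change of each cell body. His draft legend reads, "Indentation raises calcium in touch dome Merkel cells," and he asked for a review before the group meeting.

The legend can stay as written. This driver becomes a concern in adult palate and gingiva, where much of its label can fall on non-Merkel epithelial cells that have mechanical responses of their own. A real signal can then be credited to the wrong cell type. These recordings come from back skin, and his staining places the indicator only in Merkel cells, leaving no other labeled population to supply the signal. His routine analysis supports the claim, and he can present the figure without changing mouse lines.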